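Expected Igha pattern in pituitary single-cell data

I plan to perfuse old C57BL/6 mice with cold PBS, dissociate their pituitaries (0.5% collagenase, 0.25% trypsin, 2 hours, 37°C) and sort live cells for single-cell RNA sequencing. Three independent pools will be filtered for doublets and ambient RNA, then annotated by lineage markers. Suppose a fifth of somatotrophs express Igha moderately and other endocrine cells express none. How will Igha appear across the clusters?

The straightforward expectation is that Igha will appear in a subset of the Gh-positive somatotroph cluster and be essentially absent from lactotrophs, corticotrophs, gonadotrophs, thyrotrophs and melanotrophs. Single-cell sequencing misses some transcripts, so the detected fraction may fall somewhat below a fifth, depending on depth.

What could undo this is B-lineage cells remaining after perfusion, since they are the usual source of Igha. To change the picture, though, they would have to be mistaken for somatotrophs or contribute their RNA to many somatotroph droplets. Perfusion removes most blood cells, and few circulating B cells are switched to IgA. Any that remain, along with any tissue plasma cells in these old mice, are sequenced individually and have very different profiles. B cells carry Cd79a and Ptprc, plasma cells carry Jchain and abundant immunoglobulin transcripts, and neither has the Pou1f1 and Ghrhr programme of a somatotroph. Your annotation will separate them.

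That leaves doublets and RNA released from broken cells, both of which you are filtering. Neither filter is perfect, but leftover ambient Igha would form a faint background across all clusters, and leftover doublets would be scarce and carry immune markers. Neither would plausibly give moderate expression in a fifth of one endocrine lineage while sparing the rest.

The straightforward expectation therefore holds. In each of the three pools, you should see moderate Igha in up to roughly 20% of somatotrophs, with zero or stray counts in the other endocrine clusters. The positive cells may be scattered through the somatotroph cluster, and will form their own subcluster only if they also differ in other genes. If you capture any IgA plasma cells, they will sit apart as a small immune group with much higher Igha per cell.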